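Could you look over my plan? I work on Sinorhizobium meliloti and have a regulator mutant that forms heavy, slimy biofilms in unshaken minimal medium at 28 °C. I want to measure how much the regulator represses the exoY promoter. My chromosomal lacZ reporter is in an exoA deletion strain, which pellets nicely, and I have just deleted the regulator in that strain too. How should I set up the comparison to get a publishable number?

Build two more strains first: wild type and the regulator mutant, with the same single-copy reporter and all exo genes intact. They will supply your number. Having the exoA deletion on both sides only helps if it does not interact with the regulator mutation, and such an interaction can manufacture apparent repression. The evidence is slim and comes from a different bacterium, so test it directly.

1. Grow independent cultures of all four strains together in unshaken minimal medium at 28 °C.
2. Collect biofilm and liquid, disperse thoroughly, and read OD600 from that suspension. Check total protein if clumps survive.
3. Calculate Miller units as 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).
4. Publish mutant divided by wild type for the intact pair, with a confidence interval and absolute difference.
5. Test the regulator-by-exoA interaction in a two-way ANOVA on log activity.

Keep the exoA background for routine work only if the ratios agree within a narrow interval. Otherwise, verify your strains and normalisation and trust the intact pair. If their ratio is near one, examine other matrix outputs to explain the slime.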